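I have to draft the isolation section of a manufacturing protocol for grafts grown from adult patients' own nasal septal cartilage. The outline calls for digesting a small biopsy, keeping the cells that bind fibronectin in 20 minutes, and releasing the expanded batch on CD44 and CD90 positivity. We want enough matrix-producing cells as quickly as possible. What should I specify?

That binding step would keep about half of a precious biopsy's cells and discard the rest, without detectably speeding early growth or raising glycosaminoglycan in alginate lacking chondrogenic supplements. The release markers can't justify it, as simply culturing the cells brings them up. Still, results are mixed across labs, and nobody can promise the same outcome with growth factors. I'll request development runs comparing bound, unbound and unsorted cells from each donor in our production medium. My draft will specify whole digest, with selection added only if it makes better grafts.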